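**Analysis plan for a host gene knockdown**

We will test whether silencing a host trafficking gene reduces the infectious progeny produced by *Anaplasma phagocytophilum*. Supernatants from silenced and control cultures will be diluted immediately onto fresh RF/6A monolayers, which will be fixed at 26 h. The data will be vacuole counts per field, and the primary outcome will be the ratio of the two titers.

Titers will come only from plates given 105 µM chloramphenicol from 16 h until fixation. Without this block, exocytosis from about 18 h removes primary vacuoles and creates secondary ones, lowering counts roughly fourfold. Source cultures will receive no drug, since it would suppress the release being measured. Because the timing may differ between strains, we will inspect parallel wells for emptied vacuoles and single-bacterium clusters. Runs showing either will be repeated with the block retimed, and no numerical correction will be applied.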